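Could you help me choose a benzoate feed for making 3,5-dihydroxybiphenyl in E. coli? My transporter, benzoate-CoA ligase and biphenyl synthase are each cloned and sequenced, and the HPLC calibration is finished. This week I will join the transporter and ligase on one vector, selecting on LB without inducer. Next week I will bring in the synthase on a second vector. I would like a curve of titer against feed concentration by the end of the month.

Your curve depends on getting that first vector, so put biphenyl synthase on it during the same assembly, even if the second vector also carries it. Otherwise, leaky expression and trace benzoates from yeast extract may tie up CoA as benzoyl-CoA, which E. coli cannot metabolize, leaving you without correct clones. The synthase frees CoA, and slow turnover can be enough for so little substrate. This explanation is inferred rather than measured. Sequence the clones and confirm uptake and ligase activity, since losing either would also relieve toxicity. Then measure titer and growth across benzoate concentrations.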